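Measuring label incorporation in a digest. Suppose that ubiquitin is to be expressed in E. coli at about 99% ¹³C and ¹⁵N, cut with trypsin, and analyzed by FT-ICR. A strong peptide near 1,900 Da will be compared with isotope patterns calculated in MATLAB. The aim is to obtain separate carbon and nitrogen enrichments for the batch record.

First test the simulator at 100% enrichment. Its lightest peak must equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Near full labeling, isotopicdist with edited abundances can misplace peptide peaks by over 5 ppm, far exceeding a well-calibrated FT-ICR's error. Also compare its centroids with those of js-emass at 99%. If either comparison is off by about 1 ppm or more, move to js-emass and repeat the first test. Wide tolerances let wrong enrichment pairs win, so calibrate to 1 ppm and fit both enrichments at that tolerance.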